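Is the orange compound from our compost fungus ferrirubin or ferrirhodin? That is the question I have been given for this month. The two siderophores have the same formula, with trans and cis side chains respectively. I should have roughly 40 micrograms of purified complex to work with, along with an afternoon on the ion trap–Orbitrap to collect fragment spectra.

I'll remove the iron first, trying 8-hydroxyquinoline on an aliquot, because the complexes seem to fragment alike. Next comes high-resolution MS/MS of the free [M+H]⁺, with both iron-free standards at the same settings. Desferrirubin gives a strong 130.074 Da hydroxyornithine loss, distinct from acyl plus water at 130.063. Desferrirhodin gives little of that and mainly loses 112.052 Da acyl units. The contrast is documented on just one instrument and isn't established for mixtures. If ours reproduces it and my sample plainly fits one standard, I'll name it provisionally. If not, I'll grow more for NMR.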